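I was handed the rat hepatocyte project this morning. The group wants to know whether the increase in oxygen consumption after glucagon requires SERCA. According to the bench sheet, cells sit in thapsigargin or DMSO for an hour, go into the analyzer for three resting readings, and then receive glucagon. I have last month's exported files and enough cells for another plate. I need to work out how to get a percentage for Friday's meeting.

Those resting readings were all taken after thapsigargin went in. It can raise resting respiration in adipocytes without altering the peak, so subtracting such readings could give me false inhibition. Drug-only wells would mislead me equally if I subtracted them. I don't know whether hepatocytes behave this way, so I'll use the new plate to record before treatment (B), after drug (D) and at the glucagon peak (P). D − B will expose any shift. From group means, my percentage is 100 × [1 − (P − B)drug / (P − B)DMSO]. I'll propose dependence only if P − B falls in healthy cells.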